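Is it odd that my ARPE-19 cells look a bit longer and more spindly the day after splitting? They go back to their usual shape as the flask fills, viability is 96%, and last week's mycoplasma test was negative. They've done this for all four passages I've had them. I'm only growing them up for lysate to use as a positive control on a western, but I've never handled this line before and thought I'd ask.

No, that's normal for ARPE-19. With space around them, the cells stretch out and migrate, so they look rather like fibroblasts, then become more compact as they meet their neighbours. With the shape recovering at every passage, 96% viability and a negative mycoplasma test, there's nothing to fix.

Carry on with your current medium and split at around 1:3 to 1:5. For lysate, let the flask reach confluence, rinse twice with cold PBS, and scrape into about 0.5 to 1 mL of cold RIPA with protease inhibitors per T75. Leave it on ice for 20 to 30 minutes, spin at about 14,000 g for 10 to 15 minutes at 4 °C, and measure the protein in the supernatant. Around 20 µg per lane is a good starting load. Freeze single-use aliquots at -80 °C so that one batch covers many blots, and bank a few vials of cells while the passage number is low.

It's worth checking that your target is expressed in routinely grown ARPE-19. Markers of mature RPE, such as RPE65 and BEST1, are often weak or undetectable without weeks to months of differentiation, so for those, RPE tissue or transfected cell lysate is a safer positive control. For a broadly expressed protein, harvest as soon as the flask is full.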